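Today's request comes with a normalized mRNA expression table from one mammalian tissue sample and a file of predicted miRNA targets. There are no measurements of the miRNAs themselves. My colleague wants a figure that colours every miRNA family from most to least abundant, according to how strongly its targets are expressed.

The colour scale is the decision that matters most. A continuous gradient would claim that miRNA abundance keeps falling as targets climb. Low targets do suggest an abundant miRNA, but I should expect similar abundance whether targets are middling or high. High sets lean toward long, GC-poor 3′UTRs, so their position may say more about the genes than their regulator, though the cause isn't established. I'll use two colours, for "candidate active" and "no repression detected".

To assign them, I need genes called present, or above median signal, and seed families with over 50 expressed conserved targets. The pooled expressed targets form my background. Each family gets three votes for lowering. Two come from one-sided Wilcoxon and Welch tests on log values at p < 0.1. The third goes to a similar number of families with the highest ratio of targets below to targets above the background median. Two votes make a candidate.

I'll rerun this with random sets and plot UTR length and GC content by shift direction. My caption must admit that some abundant miRNAs leave no signature.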